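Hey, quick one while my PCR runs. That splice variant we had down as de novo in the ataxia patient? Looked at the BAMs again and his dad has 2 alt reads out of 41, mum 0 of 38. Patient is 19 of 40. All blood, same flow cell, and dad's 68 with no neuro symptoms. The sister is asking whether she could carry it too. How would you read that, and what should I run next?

I'd read that as probable paternal mosaicism, at about 5% of reads or 10% of blood cells, which fits dad being unaffected. Two good reads are unlikely to be random error, but contamination or index hopping from the patient is possible on a shared flow cell.

First check that they're independent, well-mapped fragments with good base quality. Then look in dad's BAM at sites where both parents should be homozygous for one allele and other samples on the run differ, and at alleles the patient inherited only from mum. Stray reads there point to contamination.

Check that dad's nearby heterozygous SNPs are balanced, too. Rarely, a blood clone loses one haplotype, so a true heterozygote looks mosaic and the patient shows a cluster of false de novos. If they're skewed, test dad's skin fibroblasts, as the sister's risk could be 50%.

Next, run ddPCR or amplicon sequencing at 5,000x or more on fresh blood from dad, with mum and an unrelated control, prepared away from the patient's DNA. Sanger can miss 5%. Add saliva or, better, sperm if the result is negative or borderline. Phasing helps too, since a variant on the maternal haplotype would rule dad out.

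Yes, the sister could carry it. Her risk is probably low, but dad's blood fraction doesn't tell you his germline fraction, and a negative result wouldn't exclude it. Testing her directly settles it, through clinical genetics with counselling first, as it's predictive if she's well. Make sure the variant's classification holds up beforehand, especially if it leaned on being de novo.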